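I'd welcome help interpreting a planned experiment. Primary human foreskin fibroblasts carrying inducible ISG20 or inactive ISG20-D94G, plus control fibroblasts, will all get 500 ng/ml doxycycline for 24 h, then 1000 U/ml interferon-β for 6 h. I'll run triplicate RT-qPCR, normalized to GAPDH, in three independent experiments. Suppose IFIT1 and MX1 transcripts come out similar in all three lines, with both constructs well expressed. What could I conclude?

Your signal begins with interferon-driven transcription, so I first wondered whether doxycycline or overexpression could distort it. All three lines receive doxycycline, and D94G controls for the burden of extra protein. An artefact would have to cancel a real ISG20 effect almost exactly for both genes, which is unlikely.

Once made, the transcripts can persist or be degraded. Interferon also induces endogenous ISG20 in your controls, but that protein is only accumulating during the six hours, whereas the induced construct has a day's head start. Substantial extra degradation should therefore still show.

Surviving RNA is then extracted, reverse-transcribed and divided by GAPDH. A nuclease that removed GAPDH and your targets equally would be hidden, but that requires broad RNA loss, which similar yields per cell and raw GAPDH Ct values would argue against. The assay counts short stretches of RNA, whether or not the message is being translated.

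You could reasonably conclude that overexpressed ISG20, active or inactive, does not appreciably change IFIT1 or MX1 mRNA accumulation after six hours of 1000 U/ml interferon-β in these fibroblasts. Provided both genes were well induced over untreated cells, that argues against ISG20 generally shutting down interferon signalling or substantially degrading these two messages. It leaves open effects on translation, other transcripts, basal expression and responses to weaker stimulation, but it is a sound negative result for the conditions you tested.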